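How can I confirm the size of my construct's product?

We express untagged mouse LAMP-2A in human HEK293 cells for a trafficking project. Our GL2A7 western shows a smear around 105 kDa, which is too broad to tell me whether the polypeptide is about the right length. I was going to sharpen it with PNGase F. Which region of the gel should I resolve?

Best answer: Resolve 40-50 kDa, but probe with something else. Your protein is still mouse LAMP-2, and GL2A7 will probably stop recognizing it after PNGase F, leaving you nothing to size. Use a LAMP-2A cytoplasmic tail antibody validated on the deglycosylated protein. Include untransfected cells, since it may also bind human LAMP-2A. Compare the product with 0.11 kDa per mature residue, allowing extra for O-glycans.

Findings with GL2A7 are inconsistent and may not carry over to your host cells, so try both antibodies on digested and enzyme-free aliquots.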